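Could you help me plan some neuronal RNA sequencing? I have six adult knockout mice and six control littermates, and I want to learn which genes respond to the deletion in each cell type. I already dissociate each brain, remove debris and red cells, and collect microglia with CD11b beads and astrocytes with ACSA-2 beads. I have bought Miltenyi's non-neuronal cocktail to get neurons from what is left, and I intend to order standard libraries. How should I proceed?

Start with spare mice of the same age, because the cocktail performs unevenly across laboratories. It can reach at least 90% purity, yet it can also let endothelium or oligodendrocytes through. If their abundance differs by genotype, you could mistake their transcripts for a neuronal response.

**First, run a pilot.** Your buffer is ice-cold DPBS containing calcium, magnesium and 0.5% BSA. Centrifuge the ACSA-2-negative cells for 10 minutes at 300 × g and 4°C. Take up the pellet in 80 µL, add 20 µL of cocktail, and allow 5 minutes at 2–8°C. Follow directly with 20 µL of anti-biotin MicroBeads for another 12 minutes at that temperature. Top up to 500 µL, load a rinsed LS column on the magnet, and pool the effluent with two 1 mL washes.

**Second, find out what you collected.** This matters most. Assay neuronal Map2 and Tubb3, endothelial Pecam1 and Cldn5, glial Olig2, Aif1 and Gfap, and pericyte Kcnj8 and Rgs5 by RT-qPCR.

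**Third, fix what you find.** A clean fraction needs no change. If endothelial markers are substantial, put about 10 µL of CD31 MicroBeads in with the anti-biotin beads. If Olig2 points to oligodendrocytes, try an anti-O4 depletion ahead of the cocktail. Neither step targets pericytes.

**Fourth, test the fix.** The CD31 advice rests on little evidence, so process halves of one suspension with and without those beads. Ct(Cldn5) − Ct(Map2) should increase, with three cycles meaning roughly eightfold less relative endothelial signal. Adjust the bead volume if necessary, watching for neuronal loss.

**Fifth, measure before ordering libraries.** You might recover a few tens of thousands of neurons, or nearly half a million or more. Standard libraries need around 100 ng of RNA. If you have less, choose a low-input method and use it for both genotypes and for any glial fractions you compare with them.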